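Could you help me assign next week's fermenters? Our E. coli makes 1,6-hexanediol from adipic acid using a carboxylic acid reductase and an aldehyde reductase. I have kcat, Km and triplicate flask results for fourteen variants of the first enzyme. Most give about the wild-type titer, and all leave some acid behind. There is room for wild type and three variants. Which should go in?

Most people would try the three fastest. At fermenter flux, however, aldehyde can outrun its removal, injure cells and oxidize back to acid, so a much slower enzyme may win despite ordinary flask results.

Keep variants with normal growth and titers comparable to wild type, allowing for replicate scatter. Don't penalize leftover acid. Calculate v = kcat × S/(Km + S) across plausible substrate concentrations S. Run the best flask producer, the slowest survivor and one filling the widest activity gap. Evidence for slow winners is thin, so let growth, acid and diol time courses decide.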